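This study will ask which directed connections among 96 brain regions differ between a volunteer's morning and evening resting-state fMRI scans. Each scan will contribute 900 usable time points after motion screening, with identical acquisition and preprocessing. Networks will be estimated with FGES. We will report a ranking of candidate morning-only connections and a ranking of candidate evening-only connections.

The customary preparation is to shorten the longer recording until the sample counts agree, which can waste information. When datasets differ in size and the target is connections unique to the larger, such downsampling yields an area under the ROC curve no better than bootstrapping both in full. Unequal recordings would therefore call for deciding on the resampling separately for each direction.

Both scans here supply 900 usable points. There is no longer recording to shorten, and comparing them at equal size discards nothing.

We will accordingly bootstrap each scan at its full length, using the same resampling procedure for both and drawing blocks of consecutive points to respect temporal dependence. FGES will be run with the same settings on every replicate. A connection's frequency will be the proportion of a scan's replicate graphs that include it. Morning-only candidates will be ordered by morning frequency minus evening frequency, and evening-only candidates by the reverse. This one ordinary bootstrap analysis will supply both rankings.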